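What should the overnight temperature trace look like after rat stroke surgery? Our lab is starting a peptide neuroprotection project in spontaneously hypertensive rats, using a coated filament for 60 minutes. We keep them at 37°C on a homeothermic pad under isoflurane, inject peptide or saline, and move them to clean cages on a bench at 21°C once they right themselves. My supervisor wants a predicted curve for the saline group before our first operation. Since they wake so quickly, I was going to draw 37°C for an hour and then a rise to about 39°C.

Draw a fall first. On that bench, a typical saline rat is likely to lose 2–3°C, bottoming out near 34.5°C about 45 minutes after waking, then drifting back toward 37°C over a few hours. Treat the recovery time as approximate. For the group mean, soften the trough a little, because the rats will not all reach it together.

Waking quickly tells you little about temperature control. Isoflurane widens skin vessels and reduces heat production, and the impairment can persist once the animal is moving. Your pad hides it until the transfer.

I would also leave out the 39°C. Fever can follow when ischemia extends to the hypothalamus, which depends on the filament and the occlusion time. Your strain often sits at just 37–38°C in the hours after occlusion even with warming, so add fever only if your own preparation shows it.

The size of the dip comes from rats without stroke. It is likely in yours, but needs checking, and a warmer room would change it. Here is how to check and control it.

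1. Run a few sham and occluded rats through your recovery routine with implanted loggers set to five-minute intervals. A first rectal reading at two hours may come too late.
2. Keep a thermometer on the bench beside them.
3. For the peptide experiment, put half of each cage on a 37°C mat for about six hours, so the rat can move on or off the heat.
4. Work out how low each rat goes, when it gets there, and how long it spends under a preset cutoff such as 36°C. Compare the arms, and make sure they are actually warm as well as alike.
5. Leave the loggers running for 24 hours. The odd rat drops below 35°C after warming stops and needs it for longer.

Cooling itself protects the brain and could conceivably boost your peptide's effect, so confirm any benefit in rats whose traces show normal temperatures.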